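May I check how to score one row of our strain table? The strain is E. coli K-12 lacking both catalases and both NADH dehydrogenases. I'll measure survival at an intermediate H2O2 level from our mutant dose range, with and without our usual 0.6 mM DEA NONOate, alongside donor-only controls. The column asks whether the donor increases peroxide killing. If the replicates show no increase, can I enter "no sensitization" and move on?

Yes, you can. The usual donor dose gives a false negative in a strain that lacks just the catalases, where a tenth as much reveals extra killing. Yours also lacks both NADH dehydrogenases. That strain is hypersensitive to H2O2 alone, and at intermediate peroxide levels both 0.06 and 0.6 mM donor protect it. Dropping the dose would therefore leave your entry unchanged.

Run the assay as planned. Divide each final count by its starting count, and multiply the donor-only fraction by the peroxide-only fraction. Compare survival under the combined treatment with that product. A value lower by more than replicate scatter would mean sensitization, while one clearly higher means protection, which is what you should expect.

Record both concentrations and the exposure time, and show the peroxide-only survival so that readers can see how sensitive the strain already is. The entry describes these conditions and doesn't imply that NO has no remaining targets. Keep 0.6 mM, and if killing doesn't increase, enter "no sensitization" with a note of any protection.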